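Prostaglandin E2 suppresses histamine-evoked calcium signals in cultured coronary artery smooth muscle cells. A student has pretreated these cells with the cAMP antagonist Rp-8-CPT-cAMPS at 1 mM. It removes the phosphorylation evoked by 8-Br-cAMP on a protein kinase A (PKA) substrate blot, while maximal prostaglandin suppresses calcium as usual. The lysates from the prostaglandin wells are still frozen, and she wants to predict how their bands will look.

Start from how each signal arises. Let aᵢ be the activity of PKA pool i, and wᵢ its contribution to detectable bands. The blot's increase over basal is roughly B = Σwᵢaᵢ. Calcium suppression may need just one pool, so a simple model is F = Fmax × a₁/(K + a₁), where K is the activity giving half-maximal suppression.

A competitive antagonist lowers activity wherever cAMP cannot outcompete it, and every such loss subtracts from B. Yet F barely moves while a₁ stays far above K. Unchanged F therefore cannot imply unchanged B.

The analog lanes show that the antagonist reaches PKA. Receptors, however, may produce enough local cAMP to keep some pools active. She should thus predict clearly weaker prostaglandin bands that remain above basal.

To measure the loss, she should calculate 1 − B(with antagonist)/B(without antagonist), choosing analog and prostaglandin doses that give similar uninhibited signals. The local pools are inferred, so she should check each readout's reserve with matched prostaglandin concentration curves.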